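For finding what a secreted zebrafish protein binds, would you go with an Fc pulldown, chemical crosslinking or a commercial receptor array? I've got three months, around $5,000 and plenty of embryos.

I would choose the Fc pulldown with mass spectrometry, adding crosslinking if needed. It uses your plentiful embryos and should fit the budget. Commercial arrays are mostly human, so they may miss a fish interaction and could consume all your money, while crosslinking alone gives you no way to enrich the partner.

1. In weeks 1 to 3, express the fusion and an Fc-only control in HEK293 cells, aiming for a few hundred micrograms each. Unless you know which end tolerates a tag, make both orientations in parallel, since a bulky tag can mask a nearby binding site. Check activity if you can, for example by comparing phenotypes after injecting tagged and untagged mRNA.
2. In week 4, stain embryos or dissociated cells with about 10 to 100 nM fusion to find the stage and orientation with the most dose-dependent binding above Fc alone. Include heparin competition to reveal heparan sulfate binding. If nothing stains with the tag at either end, try a more sensitive alkaline phosphatase fusion before paying for proteomics.
3. In weeks 5 to 8, run triplicate pulldowns with bait and control, starting with 500 to 1,000 embryos each. Deyolk them, because vitellogenin otherwise dominates, and dissociate without trypsin to preserve receptors. Bind on intact cells at 4 °C, wash, lyse in 1% mild detergent and capture on protein A. If binding washes off easily, first crosslink with 1 mM DTSSP in amine-free buffer and quench with Tris. Allow roughly $2,000 for the six samples, and book the facility now.
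4. In weeks 9 to 12, express the best five to ten surface candidates in HEK293 cells and test binding, then check the winners in F0 CRISPR embryos.

If the pulldown yields nothing, shortlist 20 to 30 receptors from single-cell expression data for the responding tissue and screen them in transfected cells with clustered bait, which helps detect weak interactions. An array becomes the better first choice only if your protein is well conserved, binds human cells, and the quote leaves money for validation.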